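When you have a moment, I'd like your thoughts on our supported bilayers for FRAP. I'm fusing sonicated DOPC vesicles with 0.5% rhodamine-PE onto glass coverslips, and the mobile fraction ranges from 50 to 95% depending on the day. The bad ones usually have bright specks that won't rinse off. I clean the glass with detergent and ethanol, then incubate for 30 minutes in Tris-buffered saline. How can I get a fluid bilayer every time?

My best bet is the glass. Detergent and ethanol leave it variably hydrophilic, so on bad days vesicles stick without rupturing, giving bright specks and a low mobile fraction. Sonicate the coverslips in warm 2% Hellmanex for 20 minutes, rinse thoroughly with ultrapure water, dry with nitrogen, and plasma clean for 5 minutes. Use them within 15 minutes. Without a plasma cleaner, use 20 minutes of UV-ozone, or sonicate for 15 minutes in 1 M KOH and rinse well. Water should spread flat on a spare coverslip.

Next I'd suspect large vesicles or aggregates. Dry the lipid under vacuum for at least an hour, hydrate, and sonicate until nearly clear, keeping the sample cool. Spin at 16,000 g for 20 minutes and take the supernatant, which also leaves behind any titanium from a probe tip. Store it at 4 °C and use it within two days. If sonication remains inconsistent, extrude 21 times through a 50 nm membrane.

Fusion may also be marginal in your buffer. Use 0.2 to 0.5 mg/mL lipid with 150 mM NaCl at pH 7.4, adding 2 mM calcium chloride just before deposition to promote rupture. Your 30 minutes is enough. Rinse with ten partial exchanges of calcium-free buffer, always keeping the surface submerged, because even a passing bubble strips the bilayer.

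To separate these causes in an afternoon, put spun and unspun vesicles from one batch on glass cleaned each way. Improvement with cleaning points to the surface, and improvement with spinning points to the vesicles. Then try calcium on the best combination. If everything fails, open fresh DOPC and a different box of coverslips.

A good bilayer should look uniform and recover to at least 90 to 95%, with a diffusion coefficient of roughly 1 to 4 µm²/s. Normalize to an unbleached region and record until recovery plateaus, or even a good one will appear partly immobile.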